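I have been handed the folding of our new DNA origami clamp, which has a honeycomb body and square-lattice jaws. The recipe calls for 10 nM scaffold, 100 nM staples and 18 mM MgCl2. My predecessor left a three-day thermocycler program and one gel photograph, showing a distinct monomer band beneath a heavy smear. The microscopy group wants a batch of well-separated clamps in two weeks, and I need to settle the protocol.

My instinct is to give such a complicated object more time, but complexity doesn't tell me its folding speed. It could be done within four hours, leaving almost three days for completed clamps to associate. That might explain the smear.

I could borrow the 65–58 °C range suggested for square-lattice struts, but my mixed lattice might fold in the mid-50s. A melting curve would read too high. I need to watch it during slow cooling.

I'll put the actual recipe in the fluorometer, match excitation and detection at 350 nm, and correct any monochromator offset. After denaturing at 67 °C, I'll log scattering for 30 minutes per degree on the way down. The big rises will pick my temperatures. Steps that settle quickly get 10–30 minutes, and those still climbing get about an hour.

Production will be 15 minutes at 67 °C, those holds, and a fast drop to 4 °C, with no gentle tail.

I can't promise a particular yield, and some structures may need longer. I'll compare bands and wells with the old program's product and image the extracted monomers.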